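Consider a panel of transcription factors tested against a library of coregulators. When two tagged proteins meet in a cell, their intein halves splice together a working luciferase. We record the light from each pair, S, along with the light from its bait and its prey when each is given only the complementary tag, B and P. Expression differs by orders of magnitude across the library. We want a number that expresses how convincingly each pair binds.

The usual index, S/(B × P), assumes without checking that background is proportional to B × P. Mass action suggests this for chance encounters, but B and P are indirect measures of abundance, and light need not track encounters proportionally.

Let the exponent be free, so that background equals k(B × P)^β. Let binding multiply this by F:

S = F·k(B × P)^β.

Division leaves F·k(B × P)^(β − 1). Expression cancels only when β = 1. For any smaller β, well-expressed pairs are penalized.

Taking base-ten logarithms, with α = log k, isolates the quantity we want:

log F = log S − α − β·log(B × P).

Non-interactors have F = 1, so they determine both coefficients. Measure dozens of unlikely pairs in the same experiment, covering the candidates' B × P range, and regress their log S on log(B × P). Rank candidates by log F, accepting those above the negatives' 95th percentile.

The power law is an empirical approximation, so verify that negatives withheld from the regression scatter around zero throughout the range.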